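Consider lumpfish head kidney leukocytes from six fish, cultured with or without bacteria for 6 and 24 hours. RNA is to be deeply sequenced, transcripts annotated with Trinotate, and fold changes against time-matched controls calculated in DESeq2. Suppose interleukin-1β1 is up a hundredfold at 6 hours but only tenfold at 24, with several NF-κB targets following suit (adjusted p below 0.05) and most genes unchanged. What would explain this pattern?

A fall from a hundredfold to tenfold could reflect the measurement as well as the cells, so consider first what the bacteria add besides a stimulus. Their RNA can take up reads, and strongly induced host transcripts can crowd out others. However, poly(A) selection, if used, removes most bacterial RNA, and DESeq2's normalisation handles composition well when most genes are unchanged, as yours are. Length and GC biases largely cancel when a transcript is compared with itself. Trinotate could mislabel a paralogue, but that wouldn't create a coordinated time course. Sequencing would need a tenfold, time-dependent bias selective for NF-κB targets, which is implausible.

The culture conditions aren't inert either. Isolation, plastic and serum can activate leukocytes, shifting the baseline. Your time-matched controls share those exposures, though, and their interleukin-1β1 would have to rise tenfold between 6 and 24 hours to explain the decline, whereas handling activation usually fades. Bacteria, if live, could also exhaust the medium or kill responding phagocytes. Cell loss alone would require roughly nine-tenths of the producers to disappear, which should cause broad losses of myeloid transcripts. That fits poorly with an otherwise largely stable transcriptome.

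The likeliest explanation is a real, early innate inflammatory response that is being damped by 24 hours. Pattern-recognition receptors detect bacterial components such as flagellin and peptidoglycan and activate NF-κB, rapidly inducing interleukin-1β1 from a low baseline along with other targets. NF-κB also induces its own inhibitors, including IκBα and A20, while receptor desensitisation, interleukin-10 and possibly bacterial clearance reduce signalling further. Because many cytokine mRNAs are short-lived, their abundance falls quickly once transcription slows. The remaining tenfold elevation means the response is still active at 24 hours, although these two time points don't locate its exact peak.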